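Uptake models are meant to measure how quickly plastics absorb pollutants. A single exponential forced through zero has no room for the initial burst, so it overstates the rate constant, by different amounts in different materials. More generally, one untested constraint can bias each sample differently.

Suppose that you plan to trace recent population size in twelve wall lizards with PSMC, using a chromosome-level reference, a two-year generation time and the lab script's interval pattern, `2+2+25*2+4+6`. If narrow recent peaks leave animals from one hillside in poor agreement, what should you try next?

Like the forced origin, the pattern is a constraint, and recent sizes may inflate to accommodate it, mimicking booms. Simply freeing more parameters may fail here. Splitting the first interval can create spikes as well as remove them, depending on the genome, probably because it thins the information behind each estimate. That evidence comes from one mammal, so check whether lizards behave similarly.

1. Run every lizard with the unsplit `4+25*2+4+6` and with `1+1+1+1+25*2+4+6`, alongside the script's pattern, altering nothing else.
2. Overlay the three curves. Regard spikes absent from any run as probable artifacts, and those present in all as unresolved.
3. Choose separately for each lizard the pattern that minimizes single-interval spikes, without selecting against broad rises, and report each choice.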